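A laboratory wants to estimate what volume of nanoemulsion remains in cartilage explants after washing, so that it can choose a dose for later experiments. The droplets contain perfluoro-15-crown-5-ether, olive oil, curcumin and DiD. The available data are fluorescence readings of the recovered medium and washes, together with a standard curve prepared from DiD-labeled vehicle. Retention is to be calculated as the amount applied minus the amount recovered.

In the linear range, a well reads F = B + gqN, where B is the blank, g the instrument response, q the brightness per droplet and N the droplet count. A vehicle standard curve therefore reports an apparent count of RN, where R = q(loaded)/q(vehicle).

Spectral separation does not force R to equal 1, because q depends on the crowded oil layer that drug and dye share. Curcumin lowers q for DiD while leaving the closely related DiR essentially unchanged. Here, recovery will be underestimated and retention overestimated. Adding water reduces N but largely preserves each droplet's contents, so the error can survive dilution.

To isolate R, make g and N equal. Prepare loaded and vehicle emulsions with identical oil, cosolvent and processing, resuspend them, and read triplicate twofold dilutions through 1:16 at one gain. Then R = (F(loaded) − B)/(F(vehicle) − B), and retention = applied − apparent recovery/R, provided recovered droplets keep their brightness.

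Support for this dye ranking is limited, so measure R in independent batches. Prefer DiR in future if its ratio is indistinguishable from 1.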